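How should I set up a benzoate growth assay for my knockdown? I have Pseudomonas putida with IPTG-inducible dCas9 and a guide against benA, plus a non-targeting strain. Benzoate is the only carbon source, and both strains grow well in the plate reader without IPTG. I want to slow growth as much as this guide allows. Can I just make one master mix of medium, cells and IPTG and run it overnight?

Leave IPTG out of the mix, and add it once ln(OD) starts climbing linearly on benzoate. That can give a minimum growth rate nearly twofold lower than inducing at inoculation, possibly because repression during lag lets weakly repressed cells take over.

Existing enzyme still has to dilute away, so leave about three doublings: induce below one eighth of the plateau OD, both blank-corrected. Then find the lowest ln(OD) slope in short windows before benzoate runs out.

Evidence for this timing is narrow, so also induce a few wells at inoculation and compare.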